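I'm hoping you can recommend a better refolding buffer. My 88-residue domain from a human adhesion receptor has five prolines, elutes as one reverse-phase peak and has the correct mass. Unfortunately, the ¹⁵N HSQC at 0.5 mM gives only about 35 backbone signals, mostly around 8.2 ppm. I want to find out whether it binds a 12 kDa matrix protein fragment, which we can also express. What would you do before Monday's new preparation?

Keep the batch you have. It could be folded but aggregated, which broadens away the core signals while sparing flexible residues. HPLC and intact mass usually miss this.

1. Take an aliquot down to about 20 μM and rerun it overnight or longer, since sensitivity follows concentration times the square root of the scan number.
2. Titrate CHAPS into that dilute sample, trying 2, 5 and 10 mM without changing pH or temperature.
3. Lower the contours and tally dispersed and total signals. Use the gentlest condition giving nearly 82, which is 88 residues minus five prolines minus one.

Widespread dispersion argues against refolding. If almost all 82 remain sharp and bunched, investigate disulfides, cofactors and boundaries. This remedy has had little testing, so cross-check size by gel filtration.

For binding, a negative in CHAPS is inconclusive. Mix ¹⁵N matrix fragment with slightly more than one equivalent of unlabeled domain, detergent-free, and measure intensity losses alongside shifts. To check specificity, include a nonbinding domain and compare affinities of receptor constructs containing and lacking yours.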